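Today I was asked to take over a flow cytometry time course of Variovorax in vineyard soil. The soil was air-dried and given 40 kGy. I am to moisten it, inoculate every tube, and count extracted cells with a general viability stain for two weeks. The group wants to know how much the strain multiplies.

My stain will count any intact bacterium, including descendants of cells that survived irradiation. That dose cannot guarantee sterile soil, and an initial check could miss a few survivors. I will therefore incubate replicate moistened tubes without inoculum, then stain and plate them at every time point, keeping plates a week or more. I will also verify colonies from inoculated tubes by strain-specific PCR. If the controls grow, I will autoclave the moist soil in its tubes, retest and restart. Until I have checked, rising counts do not demonstrate Variovorax growth.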